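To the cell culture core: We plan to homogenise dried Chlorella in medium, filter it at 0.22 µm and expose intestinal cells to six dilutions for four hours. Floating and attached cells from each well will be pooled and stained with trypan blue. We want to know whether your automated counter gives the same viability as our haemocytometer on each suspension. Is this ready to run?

Reply: You might fear that algae will be counted as small cells, but your filter removes them.

More interesting is the use of a crude material as supplied. Such materials have unlisted properties that vary by lot, and their effects get credited to the name on the label. Amylase lots of equal labelled activity, for instance, can leave quite different amounts of starch undigested in one wholemeal flour. With dried algae, washable material, possibly growth-medium salts, can make the alga seem far more toxic than it is.

That may well happen in your wells, since dissolved residues pass through filters. To mislead you, though, it needs a conclusion about what killed the cells, and yours concerns two ways of counting them. Both methods receive the same suspension, with the same dead fraction, whatever caused it. Prepare the extract as planned, and bring the paired samples over.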